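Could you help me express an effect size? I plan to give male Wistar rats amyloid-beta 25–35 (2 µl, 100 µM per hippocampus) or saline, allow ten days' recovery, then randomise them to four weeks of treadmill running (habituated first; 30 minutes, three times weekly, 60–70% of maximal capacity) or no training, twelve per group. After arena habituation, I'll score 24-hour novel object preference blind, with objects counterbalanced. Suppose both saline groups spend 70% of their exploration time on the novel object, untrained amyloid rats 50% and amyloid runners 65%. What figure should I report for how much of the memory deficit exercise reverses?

I first want to know whether anything besides memory could move these preferences. The needle, anaesthetic and injected volume can all disturb the hippocampus, but the saline rats receive them too. The peptide may stick to tubing or aggregate variably, which would alter the severity of the lesion. Because randomisation follows injection, that should affect runners and untrained rats alike.

Next I wonder whether amyloid makes rats wary of novelty, while treadmill handling makes them bolder. To explain the result, wariness would have to cancel a 20-point preference almost exactly, and running would have to remove most of it. Landing at chance is more simply explained by forgetting. The rats are habituated to both treadmill and arena, the running is moderate, and the score is a share of exploration, so general changes in activity largely divide out. The saline runners also show no shift from 70%, which argues against a general effect on novelty seeking. An anxiety effect confined to amyloid rats remains possible, but I would only take it seriously if their total exploration fell or they hesitated to approach objects.

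Then there are the objects themselves, whose texture, scent marks or cleaning residue could attract or repel a rat. Counterbalancing handles fixed preferences, and with ordinary cleaning I see no reason for odours to favour one group by 15 points.

I would report that exercise reversed about 75% of the amyloid-induced deficit in novel object preference. The deficit is 70 − 50 = 20 percentage points without training and 70 − 65 = 5 with training, so 15 of the 20 points are recovered. I would give that 15-point amyloid-by-exercise interaction alongside the percentage, with a bootstrap confidence interval, which will probably be wide because the figure is a ratio of differences.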